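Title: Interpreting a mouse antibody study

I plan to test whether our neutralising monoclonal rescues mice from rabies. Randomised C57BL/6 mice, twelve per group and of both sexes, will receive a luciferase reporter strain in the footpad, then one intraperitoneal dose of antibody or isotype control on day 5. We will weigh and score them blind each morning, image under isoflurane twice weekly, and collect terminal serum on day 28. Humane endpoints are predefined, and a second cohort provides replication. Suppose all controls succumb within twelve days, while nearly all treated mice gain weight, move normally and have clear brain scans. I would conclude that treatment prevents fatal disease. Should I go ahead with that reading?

Uniform deaths in the isotype group would establish that the reporter strain is lethal by this route, so attenuation from carrying luciferase does not explain survival. The isotype also accounts for injection and nonspecific immunoglobulin effects. Both groups receive isoflurane, making anaesthesia an unlikely explanation. Whether virus had reached the brain by day 5 matters for claiming reversal of encephalitis, but not for claiming prevention of death.

The observation period is more troublesome. Twenty-eight days looks generous beside controls that die within twelve, but that timetable describes unrestrained infection. Neutralising antibody can slow spread without eliminating virus already inside neurons or at the inoculation site. Assuming a rough IgG half-life of one week, around a tenth of the dose would remain on day 28, which could still be strongly neutralising. The mice may therefore be killed while still protected, before any surviving virus has had a chance to resume spreading, though laboratories differ on whether such rebound occurs. Rabies can incubate for long periods, and a second cohort on the same schedule would share this limitation.

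Normal weight, movement and scans are encouraging, but do not separate clearance from suppression. Light from a small, deep focus is easily lost through bone and the dark coat of C57BL/6 mice, even when heavily infected control brains are bright. Brain scans also say little about spinal cord or sensory ganglia. Terminal serum cannot settle the matter, since neutralising activity could come from the injected monoclonal rather than lasting host immunity.

The result would strongly support protection through day 28, but calling it prevention risks mistaking delayed disease for rescue. One change is warranted: make the second cohort's day 28 bleed nonterminal and follow those mice for several weeks beyond expected antibody washout, to roughly day 90 or later. Lasting protection is quite plausible, but can be claimed confidently only if they remain well.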